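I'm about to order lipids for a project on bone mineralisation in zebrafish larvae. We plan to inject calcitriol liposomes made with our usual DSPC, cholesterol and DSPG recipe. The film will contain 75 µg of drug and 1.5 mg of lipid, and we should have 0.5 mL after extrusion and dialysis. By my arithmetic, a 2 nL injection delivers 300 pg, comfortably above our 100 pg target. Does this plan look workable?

Order DOPC to replace the DSPC. Your arithmetic assumes that all the calcitriol stays with the vesicles, but a DSPC and cholesterol membrane holds on to roughly 2%, whether you make it negative or positive. Unsaturated DOPC holds roughly 60%.

The amount injected equals drug input × fraction retained × injection volume / final stock volume. That gives about 6 pg with DSPC and 180 pg with DOPC. Reaching your target with DSPC would take over 30 nL, far too much for a larva.

Those fractions are provisional and may shift with your recipe, so make a pilot batch before setting up crosses. Sample it before extrusion and after dialysis, and measure calcitriol and lipid by reversed-phase HPLC. Multiply each concentration by the batch volume at that stage, then compare drug and lipid recoveries to separate poor loading from vesicle loss. Size and zeta potential will look similar either way.

Set injections from each batch's measured content, reassay stored material, and include larvae given free calcitriol or an equal lipid dose of empty liposomes.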